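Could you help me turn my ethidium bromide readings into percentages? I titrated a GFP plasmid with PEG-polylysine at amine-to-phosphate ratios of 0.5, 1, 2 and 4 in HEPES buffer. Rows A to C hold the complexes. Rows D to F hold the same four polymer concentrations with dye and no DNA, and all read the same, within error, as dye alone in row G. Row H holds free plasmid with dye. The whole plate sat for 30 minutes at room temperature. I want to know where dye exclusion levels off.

Most people would begin by subtracting the dye-only reading and scaling to free plasmid, and for your plate that is correct. It goes wrong when a polymer quenches ethidium by itself, as some polylysine copolymers do. The real background then drops below dye alone, and exclusion looks more complete than it is. Your rows D to F would have shown that drop. They cover every concentration, received the same treatment and agree with row G, so one blank will serve.

Average row G to get B and row H to get D. For each complex reading S, calculate 100 × (S − B)/(D − B). Plot the mean and spread against the amine-to-phosphate ratio, and find where further polymer stops lowering the value. If the curve is still falling between 2 and 4, extend the series before naming a plateau.

Label the axis as relative dye accessibility, since these percentages do not measure how much plasmid remains uncondensed. A retardation gel will confirm binding, and light scattering can address compactness if you need it.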